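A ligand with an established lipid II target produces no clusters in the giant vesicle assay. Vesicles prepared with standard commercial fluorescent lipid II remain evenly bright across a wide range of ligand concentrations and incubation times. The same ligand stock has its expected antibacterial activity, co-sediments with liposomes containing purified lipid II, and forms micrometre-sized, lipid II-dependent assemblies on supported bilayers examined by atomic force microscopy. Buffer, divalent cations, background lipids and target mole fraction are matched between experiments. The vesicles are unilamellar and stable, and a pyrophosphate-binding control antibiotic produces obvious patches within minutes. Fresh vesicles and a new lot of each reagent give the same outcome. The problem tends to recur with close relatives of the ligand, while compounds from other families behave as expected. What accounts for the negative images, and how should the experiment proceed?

The position of the fluorescent label is the likeliest cause. Commercial probes usually carry the dye on the stem peptide's lysine, whereas your positive experiments presumably used unlabelled lipid II. If this family recognises the stem, or needs room there to assemble, the dye can interfere, even when the lysine side chain itself looks dispensable. A pyrophosphate binder that leaves the stem free would still work, so that control doesn't validate the probe for your ligand.

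Confirm the dye position, then repeat the co-sedimentation with labelled, unlabelled and no lipid II side by side. Check that both forms have the same stem, since lysine versus diaminopimelate, or amidation, can also matter. Loss of binding with the probe points to blocked recognition. If binding survives, run AFM with the probe to see whether assembly fails.

For imaging, move the dye to the far end of the lipid tail, leaving the headgroup unmodified. Click NBD-alkyne onto omega-azido lipid II and use about 0.4 mol%. Validate this probe by co-sedimentation and AFM too, since it could disturb a ligand that engages the tail. Alternatively, make vesicles with unlabelled lipid II and add ligand containing about 5% fluorescent conjugate, after checking that the conjugate retains activity, or look for exclusion of a general membrane dye. Include untreated vesicles and vesicles without lipid II. Simply diluting the existing probe with unlabelled target may fail, because clusters can leave it out.

If the commercial probe supports both binding and assembly by AFM, the solid support may be promoting large assemblies, and FCS on vesicles can look for smaller ones. Meanwhile, treat this family's negative images as inconclusive.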